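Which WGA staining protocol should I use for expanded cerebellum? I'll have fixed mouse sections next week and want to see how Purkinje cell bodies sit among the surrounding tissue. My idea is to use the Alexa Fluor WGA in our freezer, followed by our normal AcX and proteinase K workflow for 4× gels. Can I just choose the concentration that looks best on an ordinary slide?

A bright slide won't predict the gel. Besides being diluted 64-fold, WGA signal is poorly retained in mouse brain with ordinary anchoring.

For a brighter image, stain with biotinylated WGA and add streptavidin acrylamide before AcX and gelation, avoiding free biotin. After digestion and washing, incubate overnight with a biotin-coupled dye, then wash and expand.

Not every lab sees the same thing, so compare neighboring sections at equal settings: your conjugate, this route, and this route omitting WGA. Keep your conjugate if it shows enough. If it's too faint and this route clearly beats both, switch.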